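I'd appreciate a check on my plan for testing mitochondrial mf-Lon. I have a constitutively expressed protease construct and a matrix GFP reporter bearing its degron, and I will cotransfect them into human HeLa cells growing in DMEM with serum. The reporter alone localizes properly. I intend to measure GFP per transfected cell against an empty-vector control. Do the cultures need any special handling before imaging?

Keep the cells in their normal medium and image as planned. Special handling matters in ade2 yeast, where this protease gives detectable degradation only after adenine becomes scarce and growth slows. Your cells are human, and transfected human cells can lose the reporter without adenine withdrawal.

Use equal amounts of DNA, include a degron-free reporter, and image all wells at the same time with identical settings. Identify transfected cells with an independent marker so that dim ones are counted. Expect partial loss, roughly a third to a little over half.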